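In knock-in mice expressing tagged, 400-repeat poly(proline-arginine), or polyPR, from the endogenous C9orf72 sense promoter, the protein can be present yet invisible to immunofluorescence. Neither anti-HA tag nor anti-PR staining detects it in fixed cortex or spinal cord, although poly(glycine-arginine), or polyGR, with the same locus, length and tags stains clearly for HA. The polyPR mice still lose about a fifth of their lumbar motor neurons by twelve months. Judging expression by staining alone could therefore make you discard a useful model.

The cause is unresolved. Antibodies may miss the native shape of soluble polyPR, but that is untested and does not directly explain the failed tag stain. The protein may instead be too scarce or diffuse to see.

Either way, test for the protein in denatured lysate before planning localization work. Homogenize unfixed brain or spinal cord in RIPA buffer with 2% SDS and inhibitors, sonicate, and spin at 13,000g for 20 minutes at room temperature. Run the supernatant in a Meso Scale Discovery sandwich immunoassay, using the anti-PR antibody PR32B3 at 2 µg/ml for capture and detection. Include wild-type lysate for background and polyGR lysate for specificity. This detects polyPR at three months with the same antibody that fails on sections at six. It is a workable method, though not shown to beat staining at the same age.

To compare transcripts between lines, use RT-qPCR with one primer across the exon 1–2 junction and one in the HA tag, normalizing to β-actin. Matching transcript levels do not establish matching protein levels.

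To check whether staining misses your protein, split tissue from the same mice between the lysate assay and staining with anti-HA (3F10) and PR32B3, each at 1:100. Include wild-type sections, polyGR sections as the tag control and, ideally, tissue with known polyPR aggregates. If a positive control fails, fix that stain first. Positive lysate with negative sections shows that staining misses the protein, but not why. If both are negative, check the transcript, repeat integrity and assay sensitivity.

The staining failure is known for one heterozygous line at six months. Whether it extends to other ages, repeat lengths or promoters is not established, nor is whether antigen retrieval or signal amplification helps. Anti-HA staining remains right for polyGR in this design. PR32B3 recognizes polyPR aggregates, so it suits a search for inclusions if an aggregate-positive control stains alongside.

If your sections show specific signal above wild type, report expression and where that signal lies, without assuming that unstained cells or compartments lack polyPR. If only the lysate is positive, report polyPR as expressed with unknown localization, and continue phenotyping.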